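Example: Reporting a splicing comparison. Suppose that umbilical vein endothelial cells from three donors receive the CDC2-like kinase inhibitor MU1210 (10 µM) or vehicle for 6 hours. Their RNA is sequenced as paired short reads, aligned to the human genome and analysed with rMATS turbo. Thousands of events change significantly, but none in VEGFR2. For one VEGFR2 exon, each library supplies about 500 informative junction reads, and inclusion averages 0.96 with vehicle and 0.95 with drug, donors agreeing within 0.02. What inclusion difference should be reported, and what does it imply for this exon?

My first question is whether short reads could have missed a real change. They can struggle with poorly covered events and full-length isoforms, but inclusion of one exon is measured directly by junction reads. With about 500 per library and inclusion near 0.95, I estimate sampling error at roughly 0.01 per library, which fits the agreement between donors. A drop of 0.10 would multiply the skipping reads severalfold and be obvious. The thousands of significant events elsewhere also show that the drug acted and the analysis could detect it.

I also wonder whether older transcripts, or rapid decay of a skipped product, could dilute an effect. Either can make the RNA pool understate what is happening at the spliceosome. To hide a large effect, however, very little VEGFR2 message would have to be replaced in six hours, or the skipped form would have to be almost entirely destroyed. Nothing here points to either, so I would simply word the result in terms of the RNA present at that time.

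I would report an inclusion difference of −0.01, drug minus vehicle, or one percentage point lower and not significant, with an uncertainty of roughly ±0.02 to 0.03. Because rMATS subtracts the second group from the first, it will show +0.01 if vehicle is listed first. This is an informative negative: the exon remains about 95% included, and 10 µM MU1210 for six hours does not appreciably change its inclusion in these cells.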